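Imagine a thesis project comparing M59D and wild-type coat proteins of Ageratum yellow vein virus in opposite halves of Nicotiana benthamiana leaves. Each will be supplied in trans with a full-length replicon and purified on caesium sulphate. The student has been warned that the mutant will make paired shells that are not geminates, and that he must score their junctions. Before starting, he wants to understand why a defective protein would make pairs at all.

Question 1: What does the mutant make, and why?

In this system, M59D makes abundant doubles, each consisting of two adjacent isometric shells, and no detectable geminates. Wild type makes many doubles too, together with true geminates. Why doubles form is unsettled. Packaging may begin at two positions on one DNA and leave two shells tethered together. Alternatively, separate shells may stick to each other, or weak geminates may round up during preparation.

Question 2: Why does the gradient give no warning?

A particle's buoyant density depends mainly on its proportions of protein and nucleic acid. Particles of similar composition therefore band together despite differing in shape, and the M59D profile resembles that of wild type. A normal band and a grid full of pairs would tempt the student to conclude, wrongly, that full-length DNA rescues the mutation.

Question 3: What procedure exposes the defect, and what should he conclude?

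He should process the two samples identically and dialyse their peak fractions. For each, he places 10 μL on a glow-discharged formvar/carbon grid for 5 minutes, then washes it on water three times for 15–20 seconds apiece. He stains with 2% uranyl acetate for 15 seconds, blots, lets the grid air dry and collects electron micrographs, which are coded before scoring.

The decisive rule is that a pair counts as geminate only when a straight line divides it across its whole width. This detects the defect under all three explanations, although it does not separate failed assembly from instability. A lack of such lines in both samples means the preparation needs troubleshooting, while lines in both call for comparing frequencies. Half-length alphasatellite DNA offers a cross-check, since M59D then gives only singles and wild type gives singles and geminates.

He should expect straight junctions in wild type alone and, on seeing that, report M59D as defective at the interface.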